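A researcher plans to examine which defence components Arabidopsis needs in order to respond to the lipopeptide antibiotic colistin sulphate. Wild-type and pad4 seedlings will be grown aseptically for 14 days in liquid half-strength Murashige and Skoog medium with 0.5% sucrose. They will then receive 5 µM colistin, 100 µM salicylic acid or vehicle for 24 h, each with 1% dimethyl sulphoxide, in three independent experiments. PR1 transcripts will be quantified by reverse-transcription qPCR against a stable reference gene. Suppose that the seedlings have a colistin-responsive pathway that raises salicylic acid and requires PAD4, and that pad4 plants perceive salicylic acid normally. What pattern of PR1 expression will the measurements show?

Suppose we drew the wrong conclusion even though vehicle stayed low and salicylic acid worked. What could those controls miss? Colistin is amphiphilic, so it might injure membranes and trigger PR1 through cell damage. We would need appreciable injury at 5 µM, only about 6 mg per litre. That is far below ordinary detergent concentrations, and plant membranes lack the lipopolysaccharide that makes bacteria so susceptible. Extensive killing is unlikely, and a quick ion-leakage measurement would check it.

Could we instead mistake a generally unresponsive mutant for a specific signalling defect? We are given normal salicylic acid perception, and the salicylic acid treatment tests exactly that. PAD4 also amplifies salicylic acid production, so the mutant response could be somewhat smaller, but 100 µM supplied externally should largely bypass that loop.

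We therefore expect low PR1 with vehicle in both genotypes, perhaps lower in pad4. Colistin should clearly induce PR1 in wild type and give little or no induction in pad4, while salicylic acid should induce it strongly in both. That pattern places PAD4 upstream of salicylic acid action in the colistin response.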